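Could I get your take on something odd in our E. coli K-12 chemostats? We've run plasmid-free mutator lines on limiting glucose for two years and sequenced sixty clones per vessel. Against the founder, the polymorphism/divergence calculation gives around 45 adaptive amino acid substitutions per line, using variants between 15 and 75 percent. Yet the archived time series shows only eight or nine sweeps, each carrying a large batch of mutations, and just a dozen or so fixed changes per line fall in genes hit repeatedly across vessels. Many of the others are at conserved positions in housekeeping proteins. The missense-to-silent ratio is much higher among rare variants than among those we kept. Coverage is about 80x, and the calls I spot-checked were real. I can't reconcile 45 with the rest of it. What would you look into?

I'd suspect that most of the 45 are mildly harmful passengers. Your lines are effectively clonal, so each sweep fixes everything in the winning genome. Between sweeps, selection keeps harmful variants rare, which lowers the missense-to-silent ratio in your 15 to 75 percent window. The calculation takes that ratio as its baseline and calls any excess among fixed changes adaptive. The rare missense excess, large batches and conserved positions all fit, and a dozen or so drivers is plausible for eight or nine sweeps.

First, recalculate with every unfixed variant at or above 15 percent derived frequency, and report both windows with their counts. Sweeps drag passengers above 75 percent, so keeping that class makes the baseline more like what fixes without being adaptive. I'd expect the estimate to fall, though how far is uncertain in a real chemostat. Competing beneficial clones also linger at high frequency and can push it too low, so check your time series for them and see whether the added variants are concentrated in the repeatedly hit genes.

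Another quick check is to calculate the missense-to-silent ratio expected without selection, using your mutator's own mutation spectrum on the founder genome. Compare it with the ratios for rare, retained and fixed mutations, leaving out the repeatedly hit genes. If the fixed ratio is at or below that expectation but above the retained ratio, weakly filtered passengers can explain the excess. If it is clearly above expectation, you probably have additional drivers that recurrence missed. Correct recurrence for gene length too, since mutators hit long genes repeatedly by chance.

Next I'd look at how stable the baseline is. Sixty clones share one genealogy, so the retained variants may sit on just a few branches. Build a tree for each vessel, see how much the estimate moves when you drop a major clade, and bootstrap over vessels. Also compare the spectra of early and late mutations, because a change in mutator phenotype can shift the ratio without any selection on the proteins.

For a direct test, simulate clonal populations with your mutation rate, about a dozen drivers and a range of harmful effects, then see whether your script returns something near 45 and whether the wider window gets closer to the truth. If individual mutations matter, reconstruct a few recurrent and housekeeping changes in a repair-proficient founder and compete them in limiting glucose.

Meanwhile, I'd report the sweeps and recurrent changes as your evidence for adaptation, treating them as a rough minimum for the number of drivers.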